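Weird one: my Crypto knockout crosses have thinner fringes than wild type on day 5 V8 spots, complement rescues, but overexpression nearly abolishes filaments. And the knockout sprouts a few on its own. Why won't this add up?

It can add up. My best bet is a repressor, which fits both the overexpression and the solo filaments. Crosses lacking one can filament early yet end up with thinner fringes, perhaps because the response also ends sooner. Rescue ties the phenotype to your gene but doesn't establish its direction.

This reversal may not hold for every gene or background, so check it. Spread parent, knockout, complement and overexpressor, alone and crossed, on V8 coated slides at matched density, diluted so interior cells are separated but wild type crosses still filament. Keep them at 26°C with matched lighting, without drying out. Count filaments per cell or microcolony in the interior at about 8, 18 and 44 hours, timing the first look so wild type has few or none. Earlier, more numerous filaments indicate a repressor. Run ordinary spots alongside, dark and unsealed, scoring basidia and spore chains at days 5, 10 and 14.

If knockout filaments are instead later and fewer, too little and too much may both hurt, as when excess scaffold protein splits its partners into incomplete complexes. Then measure fusion with marked strains at 24 hours. Normal fusion would point to later hyphal growth.

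Overexpression may simply make cells sick, or the construct may have landed somewhere harmful. Compare two or three independent transformants for growth and expression on V8. If healthy ones all suppress filaments, believe it. Otherwise, try a weaker or regulatable promoter at the safe haven locus, bearing in mind that copper itself affects mating if you choose CTR4.

The solo filaments depend on background. Serotype D strains such as JEC21 can self-filament, and XL280 does so readily, so a few may be normal. In H99 or KN99 they would be surprising. Restreak from single colonies and check both mating types by PCR to exclude a stray partner or diploid. Then look closely: fused clamps suggest a mating dikaryon, unfused clamps suggest self-filamentation, and chains of elongated, constricted cells are pseudohyphae, which would point towards a cell separation or polarity defect. If the parent and complement stay smooth alone while the purified knockout sprouts, that phenotype belongs to your gene.

If everything holds, measure pheromone transcripts alone and in crosses, every 3 hours from mixing to 12 hours and again at 24. A derepressed cross can start high yet fall below wild type by 24 hours.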